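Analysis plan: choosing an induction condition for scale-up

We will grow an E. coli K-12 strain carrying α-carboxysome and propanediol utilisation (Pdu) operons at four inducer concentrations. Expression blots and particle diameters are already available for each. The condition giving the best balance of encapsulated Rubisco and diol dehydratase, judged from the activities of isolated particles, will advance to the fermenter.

Every culture will be halved before lysis, with one half undergoing the standard carboxysome purification and the other the standard Pdu purification, neither modified. Both enzymes will be assayed in both preparations. Despite similar sizes and shared shell proteins, either procedure alone can miss the other compartment, which would distort our ranking.

Conditions will be compared on Rubisco from the carboxysome preparation and dehydratase from the Pdu preparation, with the cross-assays reported alongside. Because selectivity remains unverified in E. coli, single-operon strains will undergo both procedures first.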